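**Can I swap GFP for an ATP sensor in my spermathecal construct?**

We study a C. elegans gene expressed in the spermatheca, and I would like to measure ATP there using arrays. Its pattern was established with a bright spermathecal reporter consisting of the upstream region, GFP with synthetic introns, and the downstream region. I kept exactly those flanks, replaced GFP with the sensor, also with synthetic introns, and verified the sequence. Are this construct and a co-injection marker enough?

Some worm genes depend on their native introns for expression in particular tissues, so a construct with only the flanks can lose part of the pattern. This is a concern when the pattern was established with a whole genomic gene. For instance, glb-12 flanks need native introns for somatic gonad expression, and synthetic ones do not substitute. In that case you would co-inject the introns as short PCR fragments at 2–6 ng/µL each.

Your original reporter, however, had none of the gene's own introns and was already bright in the spermatheca. Those flanks are therefore sufficient, and your swap removed no native regulatory DNA. There is no reason to add intron fragments.

Go ahead with the sensor construct at 50 ng/µL and a marker such as myo-2p::mCherry at 2.5 ng/µL, plus your usual carrier. Establish several lines and look at ten or more animals alongside the GFP reporter. As with any array, expect mosaicism, and take ATP readings only from worms whose spermathecae clearly express the sensor.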